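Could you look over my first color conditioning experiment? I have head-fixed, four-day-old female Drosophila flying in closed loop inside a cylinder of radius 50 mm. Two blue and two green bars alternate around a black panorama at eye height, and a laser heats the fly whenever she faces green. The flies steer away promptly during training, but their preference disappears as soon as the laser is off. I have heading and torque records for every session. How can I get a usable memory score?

Most people would turn up the laser or add training blocks, but I would raise the bars first. On black, patterns at or below eye level can give almost no memory, even when flies tell them apart and escape the heat. Retinal position seems to matter, for unknown reasons.

1. Center the bars 20° above the eye's equator. Make them 40° wide and 20° high, with centers 90° apart. Height above the eye is radius × tan(elevation), so your edges belong at 8.8 and 28.9 mm.
2. Level every head under a scaled eyepiece, holding the clamp as it sits in the rig. A head pitched up 20° puts the raised bar in front of it back on the equator.
3. Since the best angle may differ in your strain and rig, try −20° to +30° in 10° steps with separate flies.
4. Score each fly with the laser off, as (safe time − punished time)/total time. Compare elevations by a Kruskal-Wallis test, then confirm your choice in new flies.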